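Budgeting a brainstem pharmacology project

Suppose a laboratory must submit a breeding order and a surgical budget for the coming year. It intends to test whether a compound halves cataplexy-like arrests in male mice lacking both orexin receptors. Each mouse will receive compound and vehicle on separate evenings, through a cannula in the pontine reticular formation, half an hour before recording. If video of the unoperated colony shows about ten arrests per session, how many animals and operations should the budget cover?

A budget built on ten arrests per session could pay for an experiment with almost nothing to suppress. In these mice, pontine cannulation followed by vehicle infusion shortly before recording can nearly abolish arrests, even with a week of recovery and running wheels. The loss can reach roughly 95%, although that figure rests on sparse counts and the cause is unknown. A modest allowance for surgery does not cover it.

Build the budget in stages.

1. Fund a pilot of four to six mice with reliable arrests. Record them before surgery, after recovery without infusion, and after vehicle, ideally twice each. Score wheel running, since lower activity might contribute to a decline.

2. If counts fall only with infusion, try habituation, remote delivery or a longer wait before recording. If the implant alone lowers them, try longer recovery, smaller hardware or another trajectory. These adjustments are unproven, so repeat the vehicle recordings afterward.

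3. Calculate from the measured vehicle mean, m arrests per session. For a fractional reduction f and k sessions per treatment, 80% power at a two-sided 5% level requires roughly n = 8(2 − f)/(k × m × f²) mice. This assumes Poisson counts and is optimistic, so increase it for small samples and extra variability. With one session per treatment, detecting a halving takes about 48/m mice. That means five if m is ten, but nearly a hundred if m is one half.

4. Cost the main experiment as a crossover in implanted mice, with a week of recovery and treatments in random order, four or five days apart. Infuse 50 nl over 6 minutes, 30 minutes before a three-hour recording that begins 30 minutes before lights-off. This timetable does not prevent the loss.

Commit only the pilot money now. Release the rest if arrests stay frequent and stable after vehicle, and budget for another route, such as intraperitoneal dosing, if they stay near zero.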